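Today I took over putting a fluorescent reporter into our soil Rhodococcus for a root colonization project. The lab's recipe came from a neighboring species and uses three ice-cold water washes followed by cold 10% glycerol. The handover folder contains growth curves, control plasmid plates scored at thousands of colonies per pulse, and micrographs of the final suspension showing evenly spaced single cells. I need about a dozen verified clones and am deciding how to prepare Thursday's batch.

Colony counts like these come from cells that meet the DNA, survive the pulse and then grow under selection, so they reflect the preparation as well as the plasmid. With a borrowed actinomycete recipe, I would question the cold washes if the cells gathered into persistent clumps and yields were poor. Aggregates probably shelter cells from DNA and make their exposure to the pulse uneven, and room-temperature washing would then be my first test.

Here, the micrographs were taken after all the cold washes, and the cells are separate. The control plasmid also gives far more colonies than I need. I have no reason to change the temperature or spend a culture comparing alternatives.

I will chill the water and glycerol on Wednesday and follow the recipe as written, glancing at each resuspension as usual. Alongside the reporter, I will pulse the control plasmid and a sample without DNA at our established settings. Provided the no-DNA plate stays empty, I will pick resistant colonies and verify them by PCR.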